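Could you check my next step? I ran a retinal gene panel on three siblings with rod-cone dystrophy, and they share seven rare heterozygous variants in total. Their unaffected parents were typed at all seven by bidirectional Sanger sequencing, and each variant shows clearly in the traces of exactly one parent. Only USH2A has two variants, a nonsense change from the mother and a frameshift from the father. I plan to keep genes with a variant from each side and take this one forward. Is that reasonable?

Yes, go ahead. That rule becomes unsafe when parental genotypes come from a variant caller that may have overlooked an allele, as happens around homopolymers. A real variant then seems to come from nobody, and its gene drops out unnoticed. Your parents were tested directly at every site the children share, and each allele was seen in one of them. No gene can have been lost that way, and there is no missing parental call to investigate.

Treat the two USH2A changes as being in trans, since one came from each parent. The other five variants are single findings in their genes and form no pairs.

Next, classify each USH2A variant under your usual criteria, checking its population frequency, its position in the relevant transcript and any previous clinical reports. Confirm both in the children if your laboratory requires it for reporting. Ask the clinician about audiology, because this gene causes both isolated retinal disease and Usher syndrome. If the classifications and clinical picture agree, report the pair and offer the family genetic counseling.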